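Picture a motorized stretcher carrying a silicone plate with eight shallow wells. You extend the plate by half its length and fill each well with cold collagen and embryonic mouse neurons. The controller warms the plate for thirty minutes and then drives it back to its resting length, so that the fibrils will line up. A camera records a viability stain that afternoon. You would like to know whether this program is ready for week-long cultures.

Look at when the motor moves. It compresses collagen that has already set, which can kill most neurons within three days, even round ones that look healthy that afternoon. So reorder the program. Wait about five minutes at room temperature, until short fibrils appear, return the plate, and then warm it to 37 °C for thirty minutes. The same travel now aligns the gel and spares the cells. Nobody knows the latest safe moment, so take the earliest that aligns well, and check survival on day 3 against an unstretched plate.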